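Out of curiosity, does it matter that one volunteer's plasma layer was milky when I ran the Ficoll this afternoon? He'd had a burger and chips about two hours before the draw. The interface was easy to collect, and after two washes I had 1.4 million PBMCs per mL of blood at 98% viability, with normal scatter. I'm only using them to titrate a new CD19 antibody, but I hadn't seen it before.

No, it doesn't matter, and your cells are fine to use. The milkiness is postprandial lipaemia. Fat from the burger and chips enters the blood as chylomicrons, which are large enough to scatter light. They usually peak around three to five hours after a fatty meal and clear over the next several hours, with plenty of variation between people.

Chylomicrons are much less dense than cells, so they stay in the plasma layer, and most of any carryover leaves with the washes. Your 1.4 million PBMCs per mL sits comfortably within the usual 1 to 2 million, and with 98% viability and normal scatter there is nothing to fix.

Go ahead with the titration as usual. I'd run six to eight twofold dilutions starting at twice the recommended amount, plus an unstained tube, using the cell number and volume you plan for real experiments, typically a million cells in 100 µL. Expect roughly 5 to 15% of lymphocytes to be CD19 positive, and choose the lowest concentration comfortably on the stain index plateau.

A recent meal matters more if you want the plasma for lipid measurements, metabolomics or assays affected by turbidity, or are measuring subtle monocyte activation. For those, ask for a fasting morning draw.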